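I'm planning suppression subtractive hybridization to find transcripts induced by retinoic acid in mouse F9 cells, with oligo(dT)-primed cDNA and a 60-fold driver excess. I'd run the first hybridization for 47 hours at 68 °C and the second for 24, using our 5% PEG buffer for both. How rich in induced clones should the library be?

You're taking one stage close to its limit, and processes often deliver less at full stretch than partway there. When yeast repeats are expanded by nicking both flanks, two strong nicks can do worse than an unequal pair, possibly because simultaneous breaks spoil repair.

In your case, the first annealing consumes the single strands that the second needs to make hybrids with both adapters. You will probably have no library to screen, even with strong induction.

Without a change in PEG, anything beyond about 18 hours risks that outcome. Your 47 hours becomes an advantage only if you restart annealing. Combine the samples without denaturing, take PEG up to 15%, and then give them their 24 hours. Don't rely on extra PCR cycles instead.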